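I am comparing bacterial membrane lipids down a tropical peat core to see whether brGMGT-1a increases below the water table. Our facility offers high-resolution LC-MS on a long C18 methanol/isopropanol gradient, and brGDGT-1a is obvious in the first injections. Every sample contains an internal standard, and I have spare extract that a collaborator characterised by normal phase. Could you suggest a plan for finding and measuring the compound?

Begin on the trailing edge of brGDGT-1a. It is tempting to look earlier, as you would for a bridged isoprenoid, but the best starting expectation for brGMGT-1a is a pair of peaks lagging by approximately 0.4 and 0.7 minutes.

1. Mark the brGDGT-1a apex at m/z 1022.010. Examine the next minute at m/z 1019.994, and then survey the whole run.
2. Hold extraction tolerances near 3 ppm. The bridged lipid's second carbon-13 isotope peak sits only about 9 ppm below brGDGT-1a and could inflate its area.
3. Fragment every candidate. BrGDGT-1b has an identical mass but readily sheds a whole alkyl chain, which the bridged lipid resists.
4. Inject your collaborator's extract and compare distributions between the two modes. This matters because the offsets derive from marine samples on a single method, and peat isomers may split differently.
5. Integrate all confirmed peaks, add their protonated, ammonium and sodium signals, and divide by the internal standard area.

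You can compare these values between depths, but true ratios between compounds require response factors.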